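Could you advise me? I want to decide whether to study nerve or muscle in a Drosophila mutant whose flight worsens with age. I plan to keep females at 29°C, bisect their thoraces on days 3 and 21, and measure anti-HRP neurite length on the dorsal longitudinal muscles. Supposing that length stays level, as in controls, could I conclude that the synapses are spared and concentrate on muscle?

You would be ruling out a fault because a structure still gives a signal. That is unsafe whenever the signal asks less of the structure than its job does. Algae kept in prolonged darkness can retain a reassuring fluorescence ratio even when they sustain no measurable electron flow in the light.

To give an HRP signal, a terminal needs only its membrane, whereas transmission takes machinery on both sides of the junction. You could abandon the synapse when it is the very thing that is failing.

So no, level length wouldn't clear it. Aging, flight-impaired mutants commonly keep or extend their arbors as synapses decay, and whether length rises or falls depends on background and perturbation. Loss of Synapsin and dPak from boutons is far more consistent.

Add antibodies to both, incubating primaries for 48 hours at 4°C. In a fixed volume, mark boutons from HRP before viewing the other channels, then score the percentage with each protein against thresholds from young controls. If either percentage falls more with age than in the mutant's own background, keep the synapse under investigation, whatever the length does.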